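An overnight regrowth can hide how many bacteria an ultraviolet lamp has killed. I read that some pseudomonads barely respond to the customary high dose in mutation assays but respond strongly to a low one, probably because mutants must survive to be counted.

I also read about adult lung organoids. Adding a maturation drug while withdrawing growth signals gives strong markers, but can leave unhealthy clumps that resist separation, for unknown reasons. Keeping the growth signals seems better for recovering live cells. In both cases the harsher recipe yields less of what is wanted.

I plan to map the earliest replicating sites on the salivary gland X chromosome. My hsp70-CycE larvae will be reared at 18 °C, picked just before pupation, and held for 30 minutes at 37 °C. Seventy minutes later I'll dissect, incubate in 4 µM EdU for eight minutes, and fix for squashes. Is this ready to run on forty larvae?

I have inherited a severe setting too, without asking what else it does. My shock corresponds to the high dose and the stripped medium, and my yield is nuclei just beginning S phase. I would get few at 70 minutes. Waiting two or three hours would label everything, but at mixed stages, so I could map later sites as early ones.

The reading can't supply my temperature. The particular fact is that 37 °C postpones and staggers entry, probably through uneven recovery from blocked transcription, whereas 35 °C confines it to about 20 minutes. I'll keep these larvae, since their own S phases are nearly over, and give 30 minutes at 35 °C. After checking my stock's timing against unshocked larvae, I'll dissect at 70–90 minutes, as soon as nearly all nuclei show early patterns.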